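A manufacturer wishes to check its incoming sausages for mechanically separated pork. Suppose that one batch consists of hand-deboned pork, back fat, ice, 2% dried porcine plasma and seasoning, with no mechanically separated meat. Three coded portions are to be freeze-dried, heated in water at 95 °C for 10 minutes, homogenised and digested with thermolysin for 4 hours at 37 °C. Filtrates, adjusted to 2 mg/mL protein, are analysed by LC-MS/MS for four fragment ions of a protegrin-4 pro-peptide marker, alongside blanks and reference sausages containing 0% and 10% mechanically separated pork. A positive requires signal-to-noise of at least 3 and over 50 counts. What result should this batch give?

If this batch were wrongly called positive despite clean blanks and correct references, the likeliest cause would be an ingredient absent from the 0% reference. Plasma is the obvious candidate. Protegrin precursors are made in marrow and stored in neutrophil granules, so neutrophils damaged during blood processing could release the marker into plasma. Four matching fragment ions would not expose this, because the peptide would be authentic.

The question is therefore one of quantity. Two per cent dried plasma represents roughly 0.25 mL of liquid plasma per gram of sausage. The corresponding blood held a few million neutrophils, but centrifugation removes nearly all of them. If roughly 1–10% of their contents escaped, the contribution would be tens to a few hundred thousand cell equivalents per gram. That is comparable to, or several times, the contribution of residual blood in ordinary pork. By contrast, 10% mechanically separated pork, containing perhaps 5–10% marrow, would supply a few million developing granulocytes per gram.

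These rough estimates put plasma one to two orders of magnitude below the positive reference. Its abundant soluble proteins also take up part of the fixed 2 mg/mL load. A false positive would require unusually heavy cell leakage, or a 10% reference lying far above the detection threshold.

The batch should most likely test negative in all three portions, like the 0% reference, while the 10% reference tests positive. Should a weak positive appear, a 0% sausage made with the same plasma lot should be tested before blaming mechanically separated meat.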